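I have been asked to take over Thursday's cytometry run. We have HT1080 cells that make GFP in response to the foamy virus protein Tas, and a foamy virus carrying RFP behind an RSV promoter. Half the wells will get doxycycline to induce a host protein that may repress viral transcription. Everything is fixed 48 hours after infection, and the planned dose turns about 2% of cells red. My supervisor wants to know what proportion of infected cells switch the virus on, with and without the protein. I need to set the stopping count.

My first question is what makes a cell red. The RSV promoter works without Tas, whereas green requires Tas expression to get started from the weak viral internal promoter. Silent or defective genomes can therefore give red alone. I would instinctively expect half the red cells to be green in such a permissive line, but I should budget for about a tenth. That figure has a narrow basis, so I will check it with our stock.

I will run a low-multiplicity pilot, set gates with uninfected and single-color controls, and measure f, the red fraction of all cells, and p, the green fraction of red cells. To get k double positives, I need N = k/(f × p) cells. The relative standard error of p is about sqrt((1 − p)/k), so 400 events gives roughly 5%.

For now, that means 400/(0.02 × 0.1) = 200,000 cells. Assuming half would have stopped me at 40,000, with only about 80 useful events. The induced wells need their own calculation. If p falls to 0.01, I need two million cells, and more if f also falls, so I should seed larger dishes.

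I will report the RFP titer and p together, because repression could cut p sharply while changing the titer only modestly. Borrowing a virus with RFP joined to Tas by a 2A peptide would not answer the question. Nearly all its red cells would be green because inactive infections would be invisible, and repression would appear as lost titer.

I also want three checks. An unrelated vector expressing linked RFP and Tas constitutively should turn most red cells green, confirming that the indicator works, though perhaps at a higher Tas dose. An integrase inhibitor added at 24 hours should leave the result unchanged if spread is negligible. Colony counts from a single-cycle vector with a constitutive resistance gene, alongside an integrase inhibitor control, will test for reduced integration.

I will label the remaining cells "RFP-only," since calling them latent would require showing reactivation.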